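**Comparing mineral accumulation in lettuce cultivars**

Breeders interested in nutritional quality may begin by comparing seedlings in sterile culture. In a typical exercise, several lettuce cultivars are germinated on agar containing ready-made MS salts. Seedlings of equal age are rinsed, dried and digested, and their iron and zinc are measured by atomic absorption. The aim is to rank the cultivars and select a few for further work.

A ranking is interpretable only when the medium's chelators are known. Ready-made MS can include citrate, which is no part of the original formulation. A level of 50 µM is substantial beside 100 µM iron and 30 µM zinc, and can decrease tissue iron while shifting zinc differently among genotypes. Uniform culture conditions therefore do not protect the ranking.

Prepare the medium from its components, in mg per litre:

- The major salts are NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440.
- The trace components are H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.
- Iron is supplied by FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

Raise every cultivar at 0, 50 and 100 µM citrate, at pH 5.7, with three or more replicate pools. Express each metal relative to a reference cultivar and test the cultivar-by-citrate interaction. Any advantage that varies with citrate is conditional.

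The effect is known from limited Arabidopsis work. This series checks whether lettuce shares it, while performance in soil needs separate testing.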